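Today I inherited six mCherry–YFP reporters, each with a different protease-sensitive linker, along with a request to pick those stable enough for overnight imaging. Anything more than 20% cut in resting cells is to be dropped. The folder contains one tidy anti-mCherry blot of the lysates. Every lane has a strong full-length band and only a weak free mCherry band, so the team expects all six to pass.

I can't pass any yet. Free mCherry can blot so weakly that band ratios understate cleavage fivefold or more, so these reporters could be half cut. Even their ranking might shift. The evidence is limited, so I'll test our setup. I'll probe the same lysates with anti-GFP and run equal amounts of fully cut and uncut reporter alongside them. Dividing the cut standard's mCherry signal by the uncut standard's gives k, and cleavage is product/(product + k × precursor). I'll apply the cutoff once FRET loss, scaled between those standards, supports the numbers.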